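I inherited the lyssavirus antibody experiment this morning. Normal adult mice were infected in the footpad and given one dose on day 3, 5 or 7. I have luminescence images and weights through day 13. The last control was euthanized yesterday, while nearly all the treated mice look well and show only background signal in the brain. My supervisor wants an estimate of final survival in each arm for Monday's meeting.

What would I see if the antibody only bought time? I'd see these same dark brains, so I can't count anyone as saved. Virus lingering in the foot could surge two to three weeks after dosing, and even immunocompetent mice can die past two months. I'll give interim counts on Monday and book four months of foot, spine and brain imaging. I expect day 3 to do best, as support for later dosing is thin. Labs disagree, though, so I'll check both relapse and that ranking in each arm's long-term outcome.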